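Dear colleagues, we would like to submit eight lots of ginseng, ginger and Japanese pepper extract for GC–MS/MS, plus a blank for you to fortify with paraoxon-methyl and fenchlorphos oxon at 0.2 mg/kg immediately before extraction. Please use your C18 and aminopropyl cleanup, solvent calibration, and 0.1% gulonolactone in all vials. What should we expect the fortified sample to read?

Thank you for the details. Breakdown in transit is what most clients fear, but this spike will be added here, just before extraction.

More relevant is that the samples bring along substances that the calibrants lack, and these can diminish a signal without removing its source. Caterpillar secretions do this in plant assays, dimming the light that reports peroxide until a real burst seems absent. Your herbal constituents could similarly make a noncompliant lot look acceptable.

The size of the error is particular to this preparation. Be prepared for about 0.1 mg/kg, half the true level, despite the reputation of oxons for reading high. Putting gulonolactone in every vial doesn't equalize the responses. Its combination with matrix may even cause the suppression, though the evidence is limited and it improves several other pesticides.

We propose comparing post-cleanup spikes with solvent standards in triplicate, with and without protectant. For these two oxons, we would then use protectant-free injection or matrix-matched calibration, requiring 70–120% recovery and an RSD of at most 20% at your limit. Until that is verified, please hold any lot reading above roughly half the limit for requantification.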